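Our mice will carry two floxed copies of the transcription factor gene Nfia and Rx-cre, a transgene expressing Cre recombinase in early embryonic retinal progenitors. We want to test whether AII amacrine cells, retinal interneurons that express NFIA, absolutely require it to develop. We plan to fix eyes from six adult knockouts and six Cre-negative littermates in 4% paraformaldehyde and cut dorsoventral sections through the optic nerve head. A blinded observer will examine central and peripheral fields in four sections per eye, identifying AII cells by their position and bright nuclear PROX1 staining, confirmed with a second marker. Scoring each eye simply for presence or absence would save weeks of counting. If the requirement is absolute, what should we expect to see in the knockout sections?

If AII cells cannot develop without NFIA, no progenitor that loses the gene early should produce one. But will every progenitor lose it? Rx-cre acts early and broadly, yet Cre transgenes can be mosaic, and both alleles must recombine. A mouse retina contains tens of thousands of AII cells, so a full section should cross several dozen. If the fields examined in a control eye contain 100 and a tenth of progenitors escape deletion, about ten would remain in a knockout. Even with 3% escape I would expect three, giving a 95% chance of seeing at least one if they are scattered. Clonal clustering would lower that chance, but a single cell is enough to give a nearly depleted eye the same score as a control.

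Could leftover NFIA protein also rescue cells? I doubt it, because deletion begins days before most AII cells are born, and intervening divisions would dilute any early protein.

Might other cells be mistaken for survivors? Horizontal and bipolar cells also express PROX1, but position, brightness and a second marker together should exclude them. Blinding and sampling both centre and periphery make a consistent scoring error unlikely.

How, then, would I distinguish escape from a partial requirement? Counting alone cannot, since both leave a reduced population. However, AII cells normally express NFIA, so escapees should still stain for it, whereas cells that developed without it should be negative beside positive controls.

Even with an absolute requirement, I would expect severe depletion with a few AII cells remaining, possibly in patches, all of them NFIA-positive. I think the risk of such survivors is substantial, though I cannot predict their number, and presence-or-absence scoring could then wrongly reject the hypothesis. I would co-stain for NFIA and count positive and negative AII cells in the planned fields. A reproducible population of NFIA-negative AII cells would be the evidence against an absolute requirement.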